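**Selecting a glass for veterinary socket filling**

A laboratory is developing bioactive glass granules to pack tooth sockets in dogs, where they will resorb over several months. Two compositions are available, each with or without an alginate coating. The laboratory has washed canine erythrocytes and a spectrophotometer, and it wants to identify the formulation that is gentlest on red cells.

Routine practice is to read hemolysis once, after one to three hours. A soluble glass, however, alters its surroundings for much longer. Formulations that all pass early may cause substantial and very unequal lysis within a day. This concern rests on limited evidence from a different silicate, so it must be tested directly for each glass.

Incubate separate triplicates at 37 °C for 1 hour and 24 hours, holding granule mass, suspension volume and buffer fixed. Because erythrocytes weaken and granules release fines overnight, include saline negatives, water-lysed positives and cell-free granule blanks for both durations. Centrifuge, then clarify the supernatant with another spin. Define A as the 541 nm absorbance minus the 700 nm absorbance, corrected for its blank. Within each duration, apply this formula:

Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

Present both results, but compare compositions and coatings at 24 hours. Confirm that the apparent winner does not simply remove hemoglobin by incubating it in dilute lysate for a day. Static, plasma-free tubes probably overestimate the injury in a socket.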